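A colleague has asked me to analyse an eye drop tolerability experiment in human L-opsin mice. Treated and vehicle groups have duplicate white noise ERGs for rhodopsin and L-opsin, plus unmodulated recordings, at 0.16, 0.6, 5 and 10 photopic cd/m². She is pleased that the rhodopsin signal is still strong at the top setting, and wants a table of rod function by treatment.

A strong rhodopsin signal at 10 cd/m² catches my eye, because the ordinary rod response shrinks as the background brightens. From around 2.5 to 10 cd/m², this strain can instead produce a cone-like response of opposite sign, not much smaller than its L-opsin response. Simply tabulating troughs and peaks could give her false reassurance about the rods.

First I'll confirm that the cross-correlation used pigment excitation, since an LED in counterphase could flip everything. Next I'll set each rhodopsin trace beside the identically processed noise, the 0.16 cd/m² trace and the negated L-opsin trace for that setting. A rise near 15 ms followed by a dip near 40 ms points to inversion. A dip near 32 ms followed by a peak near 60 ms is the usual rod pattern.

Only the latter belongs in her amplitude and latency table. I'll present the inverted recordings alongside it with their signs intact. The evidence across labs is inconsistent, so I'll see whether both repeats in our vehicle animals show the reversal.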